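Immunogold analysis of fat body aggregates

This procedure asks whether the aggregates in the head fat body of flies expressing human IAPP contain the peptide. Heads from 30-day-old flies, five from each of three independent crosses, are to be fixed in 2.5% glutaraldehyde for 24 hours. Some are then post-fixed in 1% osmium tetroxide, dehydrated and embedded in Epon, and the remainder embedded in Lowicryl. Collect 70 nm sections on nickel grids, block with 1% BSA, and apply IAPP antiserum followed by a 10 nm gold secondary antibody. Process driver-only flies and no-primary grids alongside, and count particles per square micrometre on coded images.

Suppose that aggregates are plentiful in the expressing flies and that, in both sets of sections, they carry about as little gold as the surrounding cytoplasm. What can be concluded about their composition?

Imagine that you report these aggregates as lacking IAPP and they later prove to be full of it. Your controls would have looked perfect, because driver-only flies and no-primary grids only reveal gold that shouldn't be there. Nothing in the procedure shows that the antiserum can detect IAPP in these sections.

Working backwards, the two resins look like independent checks, since Lowicryl avoids osmium and epoxy, both of which can suppress labelling. However, every head first spends 24 hours in 2.5% glutaraldehyde. That modifies amino groups, including those at IAPP's N-terminal lysine, and tightly cross-links the surrounding protein. Antibodies reach only epitopes exposed at the section surface, and you have no retrieval step. Some antisera tolerate this treatment, and IAPP has few reactive sites, so failure isn't certain. Still, losing most of the signal after such heavy fixation is common enough to explain your whole result.

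Aggregation could also bury the epitope, particularly if the antiserum recognises a short segment that packs into the aggregate core. This is harder to size without knowing the antiserum, but it too would affect both resins. Nor does the abundance of aggregates settle matters, since expressing IAPP could cause fly proteins to accumulate.

You can conclude only that no IAPP immunoreactivity was detected under these conditions, and the composition remains unknown. Repeat with roughly 4% paraformaldehyde and 0.1% glutaraldehyde for a few hours, using Lowicryl or thawed cryosections, and try antigen retrieval and an antibody to another region. Process known positives identically, ideally islet tissue and human IAPP fibrils. If those label while the aggregates stay blank, absence becomes credible, and mass spectrometry of isolated aggregates could confirm it.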